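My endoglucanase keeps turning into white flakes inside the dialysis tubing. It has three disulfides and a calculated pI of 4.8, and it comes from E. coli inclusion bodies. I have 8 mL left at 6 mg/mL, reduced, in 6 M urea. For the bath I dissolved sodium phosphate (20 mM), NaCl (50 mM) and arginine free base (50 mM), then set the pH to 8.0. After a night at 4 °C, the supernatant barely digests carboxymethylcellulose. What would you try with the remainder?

First try the same bath without the final pH adjustment. Free-base arginine pushes dilute phosphate from pH 8 to about 10–10.5, and the acid you added may have removed part of what keeps folding chains apart. Greater charge repulsion and quicker disulfide exchange are plausible reasons. Support for this is limited and gives no pH threshold, so test it on 0.5 mL of your stock.

1. Make 20 mM phosphate with 50 mM NaCl at pH 8.0. Only then add 8.71 g/L arginine free base. Measure the pH at 4 °C and **leave it where it lands**.
2. Take one portion to pH 9 and another to pH 8 with HCl. Also prepare arginine-free carbonate buffer at the untitrated pH, to see whether alkalinity alone suffices.
3. Stir the protein on ice. Slowly add 0.5 mL of buffer containing 2 M urea, then 1 mL and 2 mL of buffer containing 1 M urea. The urea falls to 4, 2.5 and 1.75 M. Finish with 2 mL of urea-free buffer containing 0.2 M arginine, giving 6 mL at 0.5 mg/mL.
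4. Divide this among four bags, each in its own cold bath. Dialyse for about 16 hours, renew the baths, and continue for 6–12 hours.
5. Read turbidity at 340 nm, centrifuge, and measure soluble protein and specific activity, with every assay at the same pH. Look for disulfide-linked oligomers on a non-reducing gel.
6. Refold the remainder in the condition giving the most total activity, as solubility does not prove correct folding.
7. When folding is finished, check an aliquot in storage buffer before transferring everything.

Make the urea fresh and avoid extending the alkaline exposure, which risks carbamylation, deamidation and disulfide damage. Your pI is suitable, but known alkali sensitivity would rule this out. Give glutathione its own test if you want it, since good early recovery can be followed by precipitation.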